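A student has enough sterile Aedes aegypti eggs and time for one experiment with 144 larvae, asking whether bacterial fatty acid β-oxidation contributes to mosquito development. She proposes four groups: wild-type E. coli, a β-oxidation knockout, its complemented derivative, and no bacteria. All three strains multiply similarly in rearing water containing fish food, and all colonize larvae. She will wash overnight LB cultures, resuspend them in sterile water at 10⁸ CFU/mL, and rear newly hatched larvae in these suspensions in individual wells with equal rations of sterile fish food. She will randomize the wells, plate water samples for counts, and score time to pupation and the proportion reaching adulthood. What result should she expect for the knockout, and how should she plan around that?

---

The natural expectation is that knockout-reared larvae will develop slowly and that complementation will restore normal timing. Poor bacterial growth or failed colonization could produce that pattern trivially, but the stated similarities argue against both. Washing deals with LB carryover, while individual randomized wells and equal rations deal with competition and position.

The remaining question is whether the larvae will depend on the pathway under these conditions. At 10⁸ CFU/mL, each well begins with a large bacterial biomass built in LB, where growth runs mainly on amino acids and β-oxidation matters little. Larvae eat bacteria, so all three strains arrive as a similar, generous supply of nutrients and vitamins. A population starting near its ceiling also needs to do little growing on the fish food, whose lipids are the likely substrate for the pathway. A real contribution could therefore be hidden.

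As background knowledge, living E. coli supports Aedes development well, whereas sterile larvae on ordinary diets under ordinary lighting generally stall early. The bacteria-free group will thus show that bacteria matter, without showing that the assay can detect a partial loss of benefit. The likeliest result at the proposed dose is a knockout close to wild type, with most larvae reaching adulthood. That prediction is moderately confident, and such a null would say little.

A much smaller inoculum would make the bacteria build nearly all their biomass from the food in the well. Because all three strains multiply similarly there, lowering it should not simply deprive the knockout group of bacteria. Using only a low dose would preserve replication, but splitting doses keeps a dependable baseline in her only experiment. About twenty larvae per group can reveal a shift of roughly one standard deviation, though not modest survival differences.

She should run each strain at both 10⁸ and about 10⁴ CFU/mL, with 22 larvae per combination and 12 without bacteria, keeping the planned plate counts. Time to pupation should be the primary outcome, with any knockout delay expected mainly at the low inoculum and credited to β-oxidation only if complementation reverses it.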